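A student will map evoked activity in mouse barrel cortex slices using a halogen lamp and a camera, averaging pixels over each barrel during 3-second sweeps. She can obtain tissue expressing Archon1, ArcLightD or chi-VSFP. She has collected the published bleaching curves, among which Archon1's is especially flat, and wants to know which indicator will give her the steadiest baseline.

**Do those curves identify the steadiest indicator?**
No. Archon1's curve describes single cells under strong red lasers. Lamps excite it weakly, and barrel averages include background fluorescence, which may fade.

**What should she expect?**
Archon1 may be dimmest and drift most, losing several percent per sweep, against roughly half that for ArcLightD and less for chi-VSFP. Evidence for this order is limited.

**How should she decide?**
She should record unstimulated sweeps with each indicator at her intended illumination and duration, then compare 100 × (F_start − F_end) / F_start before filtering.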